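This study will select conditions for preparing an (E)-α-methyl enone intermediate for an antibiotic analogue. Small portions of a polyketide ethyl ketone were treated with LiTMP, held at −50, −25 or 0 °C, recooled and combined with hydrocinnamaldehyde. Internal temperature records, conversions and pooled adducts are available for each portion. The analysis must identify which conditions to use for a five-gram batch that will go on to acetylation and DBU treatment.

The natural first choice is to rank conditions by aldol conversion, assuming that elimination makes everything E. However, enolization above −30 °C can yield roughly one quarter Z two steps later, despite recooling. We will therefore acetylate and eliminate each pool identically, then rank by E fraction, calculated as E/(E + Z) from the crude β-vinyl integrals. E normally lies downfield and will be confirmed by an α-methyl to γ-proton NOE. Because the effect is established for few substrates, this comparison will decide the matter, with −50 °C as our default.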